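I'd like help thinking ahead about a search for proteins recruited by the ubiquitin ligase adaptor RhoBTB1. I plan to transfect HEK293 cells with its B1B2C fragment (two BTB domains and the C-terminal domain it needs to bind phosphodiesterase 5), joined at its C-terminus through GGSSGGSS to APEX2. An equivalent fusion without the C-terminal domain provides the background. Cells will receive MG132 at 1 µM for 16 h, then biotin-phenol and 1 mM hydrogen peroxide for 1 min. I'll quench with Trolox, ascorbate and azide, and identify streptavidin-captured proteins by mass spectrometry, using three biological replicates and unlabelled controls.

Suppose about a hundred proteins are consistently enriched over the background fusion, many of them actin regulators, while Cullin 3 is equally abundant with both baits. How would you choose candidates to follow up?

My first question is whether APEX2 has what it needs here. It was developed for cultured mammalian cells, including HEK293, and relies on available haem, access for biotin-phenol and peroxide, and a fusion that folds and localises properly. A cytosolic bait in a HEK293 monolayer should meet the chemical requirements, so the fusion itself is the main unknown.

Could APEX2 obstruct or misfold the adjacent C-terminal domain? To spoil the screen, it would have to largely disable that domain, leaving two functionally equivalent baits. The flexible eight-residue linker and independently folding enzyme make that unlikely, and a hundred consistent differences suggest that the domain is contributing something. Equal Cullin 3 cannot prove that the domain is folded, but it is exactly what I expect from the shared BTB region, and it suggests comparable labelling by both baits. The tag might cost a few partners that need a free C-terminus, which limits completeness without invalidating the hits.

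I also wonder whether the domain moves the bait near actin, labelling abundant bystanders. That could explain part of the list, since APEX2 reports proximity, and one recruited complex can bring many neighbours. It calls for binding tests on individual hits, but gives me no reason to discard the actin group.

I would therefore treat the list as candidates for recruitment through the C-terminal domain. I would rank them by enrichment over the truncated fusion, peptide support and absence from unlabelled controls, then choose roughly five to ten, including the strongest actin regulators from distinct complexes and a few unrelated hits. I would test each for co-immunoprecipitation with B1B2C and full-length RhoBTB1, but not the truncation, using phosphodiesterase 5 as a positive control. Binders that accumulate after RhoBTB1 depletion or cullin inhibition with MLN4924, and show RhoBTB1-dependent ubiquitination and turnover, are the likely substrates.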